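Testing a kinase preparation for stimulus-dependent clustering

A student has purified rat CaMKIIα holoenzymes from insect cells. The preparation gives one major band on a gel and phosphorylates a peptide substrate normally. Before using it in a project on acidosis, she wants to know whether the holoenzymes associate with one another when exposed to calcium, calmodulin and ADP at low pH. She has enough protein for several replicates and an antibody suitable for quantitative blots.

The usual approach is to collect clusters at 16,000 × g, which leaves free holoenzymes in solution. Its flaw is that slowly sedimenting clusters also stay in solution. This matters for CaMKIIβ, whose induced clusters largely escape that spin, probably because they are smaller or less dense. Detecting them calls for 100,000 × g for 30 min. This student's preparation, however, contains only α, whose clusters pellet readily at the lower force. She should use the ordinary spin.

1. Pre-clear the stock at 100,000 × g for 45 min at 4 °C and keep the supernatant. This removes aggregates formed during purification or storage.
2. Prepare induced reactions containing 0.5 µM kinase, 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4.
3. Prepare controls with the same kinase concentration at pH 7.4 with EGTA, omitting calcium, calmodulin and ADP.
4. Incubate both sets for 5 min at room temperature.
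5. Spin equal volumes at 16,000 × g for 30 min at 4 °C.
6. Remove each supernatant carefully and resuspend the pellet in a matching volume. Blot equal portions, keeping the signals within the linear range.
7. Calculate the pelleted fraction as P/(P + S), where P and S are the pellet and supernatant signals. Report the induced fraction, the control fraction and their ratio.

The controls should remain soluble enough to reveal an increase. If they mostly pellet, recheck the stock before interpreting the induced samples.

A reproducible rise above the control shows that the preparation forms large clusters on stimulation, which answers her question. The conclusion applies to α. Should she later work with β, her success here would not show that the same spin can capture its clusters.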